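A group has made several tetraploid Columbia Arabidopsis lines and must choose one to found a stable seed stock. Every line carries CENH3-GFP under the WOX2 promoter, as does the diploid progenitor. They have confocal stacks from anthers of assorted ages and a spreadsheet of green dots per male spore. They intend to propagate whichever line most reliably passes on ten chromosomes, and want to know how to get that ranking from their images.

Begin with what produces a dot. In an undivided spore with N chromosomes, each labeled centromere contributes one, so the observed count is

D = L × (N − M) + A.

Here L is 1 when the reporter is visible and 0 otherwise, M is the number of dots lost through merging or missed detection, and A counts autofluorescent dots.

In meiocytes, tetrads and newly released spores, A is typically 1, even without a transgene. With WOX2, L is still 0. A young spore therefore gives D = 1 whatever its chromosome number, and pooling ages would rank the lines largely by which buds were picked.

A falls to 0 at the mid-uninucleate stage, and L becomes 1 at the late uninucleate stage. Now D = N − M, and the decondensed nucleus keeps M small. Later, mitotic doublets, diffuse vegetative labeling and condensed generative and sperm nuclei spoil this relationship. The procedure follows:

1. Confirm that the lines retain endogenous CENH3, which the C-terminal fusion cannot replace.
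2. Image bud series from the diploid progenitor and a nontransgenic plant with the same settings. Locate where A is 0 and L is 1. Findings elsewhere are mixed, so this window must be checked locally.
3. Retain only enlarged, vacuolate spores with one nucleus and no doublets.
4. Count through whole nuclei, aiming for three replicates of at least 100 spores per line. Flag unusually large or bright dots as probable mergers.
5. Gauge undercounting from the diploid, where N is 5. Expect one or two spores in ten to read low.
6. Compare whole distributions, favoring a tight peak at ten with few higher counts.

Because M cannot be negative, eleven dots indicate gain, while nine could mean either loss or merging. The ten-dot fraction thus tends to understate balanced spores. Before rejecting a line for losses, examine meiosis II spreads and look for micronuclei in tetrads.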